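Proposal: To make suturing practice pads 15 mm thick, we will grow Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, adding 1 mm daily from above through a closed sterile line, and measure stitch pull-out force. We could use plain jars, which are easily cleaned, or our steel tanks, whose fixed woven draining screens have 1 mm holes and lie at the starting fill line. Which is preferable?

Review: Daily feeding suggests contamination, but the closed line deals with that. The real difference is whether the growth is held still while liquid accumulates. An unsecured surface layer can be flooded, whereupon another develops independently above it.

In jars, even this modest feed will submerge the pellicle as its weight increases. You would be stitching through loose leaves, and the force wouldn't describe a solid pad.

Use the tanks, because the first pellicle will grow into the screen, stay anchored and thicken as one piece. Check that the screen is level and the meniscus sits at it, and feed only after the pellicle forms. Keep the 1 mm aperture, since about 0.2 mm affords no grip and 2 mm wastes more cellulose on removal. Allow roughly three weeks of feeding, with the screen in place throughout.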